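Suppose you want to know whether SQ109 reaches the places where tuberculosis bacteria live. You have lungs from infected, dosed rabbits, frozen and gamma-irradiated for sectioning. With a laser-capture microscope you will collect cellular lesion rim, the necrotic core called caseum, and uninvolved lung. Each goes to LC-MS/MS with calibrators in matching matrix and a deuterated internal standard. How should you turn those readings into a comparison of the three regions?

Microdissected samples of this kind read low for SQ109, and how low depends on the tissue. Rims come out about ten times below homogenates of whole cellular lesions. Uninvolved lung comes out about two and a half times below its homogenates. Take a ratio, hoping the losses cancel, and you are left with a fourfold distortion. Your standards won't warn you, because they join at extraction and miss anything lost earlier or stuck in the section.

Why does it happen? We can only guess. It might be breakdown at room temperature, poor extraction or the irradiation. Unirradiated homogenates give you a useful anchor whichever it is.

Begin by working quickly and optimizing extraction. A narrowing gap means you are helping, but the gaps I quoted remain even with that care. Freeze caseum promptly, too. SQ109 nearly vanishes from it within a week outside the body, and although we don't know that brief handling matters, freezing costs little.

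Next, from a few dosed animals, compare a homogenate, a section extracted at once and an adjacent microdissected section, alike in anatomy and irradiation. If only the last drops, suspect handling. If both sections drop, suspect sectioning, extraction or calibration. Include an unirradiated homogenate as well.

Now comes the step that matters most. For each tissue separately, fit the factor that takes microdissected readings to unirradiated homogenate concentrations in the same animals, and multiply by it. Match the anatomy closely, or scaling a rim to a whole lesion may erase a real difference. The scaled values should follow the homogenates across animals and times. That shows consistency only, since you have assumed the homogenates are right.

Finally, if caseum has no homogenate, borrow the cellular lesion factor. Nobody can promise that it fits, so rerun the comparison with plausible higher and lower factors, and claim only what holds in every run.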